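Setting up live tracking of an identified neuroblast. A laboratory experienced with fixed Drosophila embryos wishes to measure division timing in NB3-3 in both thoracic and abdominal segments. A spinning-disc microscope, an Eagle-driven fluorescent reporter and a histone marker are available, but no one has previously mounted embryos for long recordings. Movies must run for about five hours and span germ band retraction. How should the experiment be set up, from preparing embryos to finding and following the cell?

I'd mount embryos on glue under halocarbon oil and identify NB3-3 retrospectively. Collect for one hour at 25°C and age to about six hours, so recording starts before retraction. Dechorionate in 50% bleach for two minutes, rinse well, and stick about ten embryos ventral side down on a heptane-glued number 1.5 coverslip. Cover immediately with halocarbon 700 and a gas-permeable membrane on spacers, since hypoxia and squashing disturb divisions.

Use a 40x or 60x objective, ideally silicone immersion, at a steady 25°C. Take 40 to 50 µm stacks at 1 to 1.5 µm steps every two minutes, starting with 100 ms exposures and low power. Tile generously, because segments travel during retraction. Follow T2 to A2 first, as posterior segments start on the dorsal side and need lateral mounting or a later start.

The reporter may mature late, so find the lineage once it's bright and track backwards using histone, scoring anaphase to anaphase in Fiji's Mastodon. Eagle labels several neuroblasts, and matching by position picks the wrong one in the thorax. At stage 12, an extra Eagle neuroblast (provisionally NB3-4) sits where you'd expect NB3-3, which lies one place further laterally, so track both. Confirm a few by fixing afterwards and staining for Msh, Ems and the Eve-positive lateral progeny. NB3-3 is Ems-positive and Msh-negative, whereas its medial neighbour has Msh.

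Run a pilot and check that imaged embryos retract on time and hatch like unimaged neighbours. If they lag, reduce power or image every three minutes.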